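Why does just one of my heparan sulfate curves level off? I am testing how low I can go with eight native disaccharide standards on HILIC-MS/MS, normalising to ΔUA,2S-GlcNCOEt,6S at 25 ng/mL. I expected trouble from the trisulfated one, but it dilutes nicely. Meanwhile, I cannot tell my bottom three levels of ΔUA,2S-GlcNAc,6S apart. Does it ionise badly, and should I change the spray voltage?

Leave the voltage for now. Poor ionisation makes a peak vanish, whereas a plateau suggests something constant underneath it. Your internal standard is only 14 Da heavier than that disaccharide and may be feeding its channel, possibly through an impurity, though the mechanism is unsettled. Inject analyte-free solvent containing 0, 5, 25 and 50 ng/mL of the standard, in replicate, and watch the raw ΔUA,2S-GlcNAc,6S area. If it climbs with concentration, recalibrate using the least spike that gives reproducible areas, or switch lots. Look for other causes if those injections are clean.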